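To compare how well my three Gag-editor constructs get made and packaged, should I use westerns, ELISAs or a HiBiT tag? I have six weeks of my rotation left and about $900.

I'd use westerns, which fit your time and budget, need no cloning, and distinguish full-length fusion from released editor and breakdown products.

Transfect all three constructs in parallel, three times, and collect producer lysates and particles at 48 hours. Pellet equal supernatant volumes through 20% sucrose. Probe for Cas9 and capsid (p30 for MLV), plus actin for lysates. Lysate Cas9 shows expression, while pellet Cas9 relative to capsid shows loading. Include an editor lacking Gag to measure background release, and a recombinant Cas9 dilution series to check linearity. Antibodies run roughly $300 to $450 each, so borrow what you can.

ELISA is better for absolute numbers, but one kit could take most of your money. HiBiT wins if the constructs are already tagged or you'll screen dozens more.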